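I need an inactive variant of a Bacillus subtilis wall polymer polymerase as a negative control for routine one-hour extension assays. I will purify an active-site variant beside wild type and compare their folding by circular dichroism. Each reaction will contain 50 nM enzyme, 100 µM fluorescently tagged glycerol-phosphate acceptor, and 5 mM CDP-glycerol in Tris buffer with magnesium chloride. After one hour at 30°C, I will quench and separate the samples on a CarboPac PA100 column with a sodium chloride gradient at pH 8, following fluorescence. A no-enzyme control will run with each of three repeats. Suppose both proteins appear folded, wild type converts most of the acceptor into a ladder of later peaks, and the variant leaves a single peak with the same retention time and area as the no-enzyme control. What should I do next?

An unchanged peak indicates inactivity only if extension would have moved it. Each added glycerol phosphate brings another negative charge at pH 8, which should increase retention on an anion-exchange column. The wild-type ladder shows that this gradient separates extended products from the acceptor, and that the substrates, magnesium and detection all work. A variant making short chains should therefore give later peaks or at least a shoulder.

Could it instead make a few very long chains that never leave the column? Any substantial amount of trapped product would take fluorescence away from the acceptor peak, yet that area matches the no-enzyme control in three repeats. A trace could escape notice, but it would be too little to compromise a negative control read in the same way. The variant might also hydrolyse CDP-glycerol without extending anything, which my fluorescent tag would not reveal. With donor in fiftyfold excess over acceptor, and extension as the only activity I need to exclude, that has no practical bearing here.

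Residual activity is possible, because active-site substitutions often slow an enzyme without stopping it entirely. There are 2,000 acceptor molecules per enzyme, so a few turnovers would go unseen, and more protein or an overnight incubation might uncover them. I would need to explore that before claiming that the residue is absolutely essential. My control, however, will be used at 50 nM for one hour, exactly where I have tested it and where wild type converts most of the acceptor.

Circular dichroism cannot exclude a small local rearrangement, but it argues against gross unfolding. Together with purification alongside wild type, that makes the variant a reasonable match for the active preparation. I do not need to know precisely why catalysis fails for it to serve this purpose.

I am confident enough to adopt the variant as the negative control and start the routine assays as planned. I will describe it as having no detectable extension activity under these conditions.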